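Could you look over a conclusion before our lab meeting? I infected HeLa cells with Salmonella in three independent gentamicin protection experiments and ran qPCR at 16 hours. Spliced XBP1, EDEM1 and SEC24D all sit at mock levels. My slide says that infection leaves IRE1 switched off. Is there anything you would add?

Change the slide to "undetermined". Infection can lower RTCB, the ligase that completes splicing, and all three transcripts can stay flat while IRE1 signals to JNK.

Repeat at 1, 4, 8 and 24 hours, lysing with phosphatase inhibitors. Blot RTCB, plus phosphorylated and total IRE1 (Ser724) and JNK. Divide each phospho/total ratio by its time-matched mock value. If IRE1 phosphorylation rises reproducibly, call it active and list splicing separately. Other groups' results vary, so check in your cells that IRE1 knockdown removes the band and the JNK response.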